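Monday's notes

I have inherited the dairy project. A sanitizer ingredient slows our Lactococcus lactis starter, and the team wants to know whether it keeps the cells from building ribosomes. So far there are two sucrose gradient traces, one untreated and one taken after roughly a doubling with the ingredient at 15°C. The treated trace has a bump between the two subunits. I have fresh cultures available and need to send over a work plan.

Ordinarily I would integrate the bump and call its area the assembly defect, but that assumes only stalled assembly puts material there. E. coli can acquire a ~40S particle after a doubling in vancomycin at 15°C, perhaps through lysis, and that drug targets the wall. The evidence is narrow and I cannot assume Lactococcus behaves alike, but a sanitizer could certainly injure cells.

So I first need our doubling time and minimum inhibitory concentrations (MICs) at 15°C. Every harvest will include the ingredient, vehicle, chloramphenicol and a wall inhibitor. I must actually run that last gradient, because I cannot count on it being clean.

My biggest gap is early data. I will put [14C]-uridine in at dosing and read counts alongside A260 at about 1%, 15% and 100% of a doubling. A labeled particle within minutes would be encouraging, whereas one seen only at the end might be wreckage. I will also log turbidity and RNA leakage, and fall back on earlier harvests if cells lyse or the wall control grows a bump.

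What is in the particle? Absolute 16S and 23S amounts will tell me which subunit it belongs to. Primer extension of the 5′ ends will give immature/total for each rRNA, which I will compare with the corresponding vehicle fractions, since ordinary free subunits can be partly unprocessed. I will request mass spectrometry against 15N-labeled ribosomes, looking especially for assembly factors. Missing late proteins alone could just mean decay.

Can it finish assembling? I will wash the cells, chase with 1000-fold excess unlabeled uridine, and allow several hours for counts to reach mature particles. Vehicle cells get chased too, so that leftover label does not fool me.

Even then, I will only write "direct inhibitor" if bulk translation, cell-free translation and ribosomal protein synthesis hold up above the MIC.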